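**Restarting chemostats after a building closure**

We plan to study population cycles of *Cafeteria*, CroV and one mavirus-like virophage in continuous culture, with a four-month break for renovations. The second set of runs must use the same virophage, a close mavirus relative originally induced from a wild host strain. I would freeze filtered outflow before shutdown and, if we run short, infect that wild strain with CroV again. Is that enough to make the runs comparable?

Neither source is dependable. Thawed filtrate will have no infectious virophage, whether ice or something else does the harm, and the wild strain releases a different mixture from one induction to the next.

Before shutdown, pass fresh outflow through 0.22 µm filters twice. Inoculate RCC970 or another host with no CroV-inducible virophages, withholding CroV. During a week of integration, carry 1 mL into 20 mL of medium every 48 hours. Take cultures showing 0.1–0.3 virophage copies per host genome by qPCR, and clone at 0.3 cells per 200 µL well. After another week, cryopreserve wells positive for virophage polymerase B.

To restart, revive a clone, add 0.01–0.1 infectious CroV per cell, and filter twice when mortality reaches 90%. Budget for one amplification in unmodified host, with at most 0.01 infectious virophage and 0.1 CroV per cell.

While the reactors are still running, test this from a frozen vial in replicate, using CroV-infected unmodified cells as the blank. Check the sequence and the requirement for CroV. Then shut down, and seed the later runs from that clone.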